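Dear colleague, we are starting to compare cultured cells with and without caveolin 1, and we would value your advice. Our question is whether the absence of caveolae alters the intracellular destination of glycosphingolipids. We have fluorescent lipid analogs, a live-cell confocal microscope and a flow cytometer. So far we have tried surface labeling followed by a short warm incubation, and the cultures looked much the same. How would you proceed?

I would make sustained exposure the main experiment. Caveolar traffic is slow and minor, so knockouts can look normal early and still missort lipid after hours of surplus.

1. Supply albumin-complexed BODIPY-GM1 or BODIPY-lactosylceramide at 5 µM for a full 3 hours at 37 °C. This matters most, because a cold pulse delivers nothing further however long you wait.
2. Wash, chase for 1 hour at 37 °C, and add 20 nM LysoTracker Deep Red shortly before live imaging.
3. Score the background-corrected share of each cell's BODIPY signal inside the LysoTracker mask, using offset channels to estimate chance overlap. Measure retention on your cytometer.
4. Include cold-bound and 15-minute controls, which should be alike across genotypes.

Look for knockouts to retain more lipid and show lysosomal puncta in place of a perinuclear pool. If they do, check unlabeled GM1, probe metabolism and lysosomal function before attributing it to sorting.

Support comes from a few mouse fibroblast clones, and other groups' findings are mixed. Test several clones yourself, varying dose and duration separately, and restore caveolin 1 if you can.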